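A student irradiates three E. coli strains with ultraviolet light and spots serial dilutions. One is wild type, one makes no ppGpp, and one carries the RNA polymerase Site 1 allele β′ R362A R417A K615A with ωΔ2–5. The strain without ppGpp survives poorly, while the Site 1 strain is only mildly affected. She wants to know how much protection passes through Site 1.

**Does mild sensitivity show that Site 1 matters little?**

No. This allele, designed from low-resolution structures, mainly removes phosphate contacts. Most of the guanine pocket remains, so ppGpp may still bind.

**Which mutant should she test?**

She should remove base recognition with β′ K615A I619A D622A Q623A, keeping ω intact. She can expect sensitivity approaching that of cells without ppGpp.

**What must she verify before interpreting a weak phenotype?**

She must show that binding is lost, by titrating purified mutant and wild-type elongation complexes against radiolabeled ppGpp.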